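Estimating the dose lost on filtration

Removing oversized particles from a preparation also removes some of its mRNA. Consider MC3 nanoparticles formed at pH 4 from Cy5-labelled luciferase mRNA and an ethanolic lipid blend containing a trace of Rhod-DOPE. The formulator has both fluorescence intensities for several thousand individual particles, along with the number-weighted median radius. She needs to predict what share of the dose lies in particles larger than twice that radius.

Most people would convert rhodamine brightness to radius with a square root, assuming a surface dye. Here, expect brightness to follow volume, probably because protonated MC3 pulls anionic Rhod-DOPE inside along with the mRNA. Use r = r_median × (I/I_median)^(1/3). The cutoff is therefore eight times median brightness, and the square root's fourfold cutoff would overstate the loss. Sum Cy5 above the cutoff and divide by total Cy5. Because evidence covers few formulations, confirm that log brightness against independently measured log radius has a slope near 3. A labelled PEG-lipid, which reports area, should give about 2.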